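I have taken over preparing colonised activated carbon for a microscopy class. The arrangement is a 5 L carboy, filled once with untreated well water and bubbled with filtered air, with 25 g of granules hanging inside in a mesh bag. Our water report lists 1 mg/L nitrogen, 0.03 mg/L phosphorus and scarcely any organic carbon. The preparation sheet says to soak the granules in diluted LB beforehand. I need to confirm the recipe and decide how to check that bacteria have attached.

Growth on preloaded carbon is capped by the total nitrogen and phosphorus that reach it over the whole incubation. In a once-through column, even dilute water can deliver enough of both, and sucrose then tends to beat LB because it stays adsorbed. Adding minerals to a batch can also favour sucrose. My carboy is filled once with plain water, and bubbling adds no mineral nutrients, so I expect the sheet to be right.

1. I will confirm the budget as concentration × volume ÷ dry mass. Five litres shared among 25 g provides 0.2 mg nitrogen and 0.006 mg phosphorus per gram. A molar C:N:P ratio of 100:10:1 calls for about 1.2 mg and 0.26 mg per 10 mg substrate carbon. That probably overstates demand, but a fortyfold phosphorus gap settles the choice in favour of LB.

2. I will dilute sterile LB to 200 mg/L dissolved organic carbon and shake the granules in 1.25 L for 24 hours at room temperature. This offers 10 mg of substrate carbon per gram.

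3. I will measure dissolved organic carbon again. The fall in concentration × 1.25 L ÷ 25 g tells me how much was actually taken up.

4. I will rinse the granules briefly and hang them in the carboy, where the well water provides the inoculum. Unloaded granules will go into a separate, matching carboy.

5. I will sample on days two, four, eight and sixteen before fixing the class date. The day-eight peak expected in columns is approximate and may not apply to this vessel.

6. I will sonicate every sample in the same way, count cells by flow cytometry and divide by dry mass. A single sonication may miss more than half the cells, so consistent handling is essential.

The students should also know that this young biofilm will be less diverse than a mature filter's. The LB recipe can stay.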